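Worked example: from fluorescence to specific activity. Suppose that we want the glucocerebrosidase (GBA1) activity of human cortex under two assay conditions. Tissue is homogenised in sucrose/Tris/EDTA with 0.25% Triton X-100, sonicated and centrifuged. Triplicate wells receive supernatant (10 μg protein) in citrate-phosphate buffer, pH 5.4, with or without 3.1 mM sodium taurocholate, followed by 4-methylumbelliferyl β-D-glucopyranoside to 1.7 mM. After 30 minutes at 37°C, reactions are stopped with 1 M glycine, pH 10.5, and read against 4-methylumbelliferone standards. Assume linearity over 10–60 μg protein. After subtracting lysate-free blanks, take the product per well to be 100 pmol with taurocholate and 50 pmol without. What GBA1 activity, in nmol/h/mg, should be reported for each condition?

Your wells contain 0.010 mg protein and run for 0.5 hours, so 100 and 50 pmol correspond to 20 and 10 nmol/h/mg. The question is whether all that product comes from GBA1.

Cortex also contains the non-lysosomal enzyme GBA2, which cleaves the same substrate and works well at pH 5.4. A lysate-free blank cannot remove its contribution. Taurocholate stimulates GBA1 and suppresses GBA2, so that condition should be reasonably selective. Without it, GBA1 is less active and GBA2 is less restrained. The extraction Triton and centrifugation may reduce GBA2 activity, but the detergent is diluted in the well and you cannot assume complete suppression. Just 15 pmol from GBA2 would make the true GBA1 value 7 instead of 10.

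Report 20 nmol/h/mg with taurocholate and 10 without as total β-glucosidase activity. The first is probably close to the GBA1 activity, but the second is only an upper limit, so taurocholate may stimulate GBA1 by more than twofold. To obtain GBA1 values, run both conditions with conduritol B epoxide, titrated to spare GBA2, and subtract the resistant activity.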